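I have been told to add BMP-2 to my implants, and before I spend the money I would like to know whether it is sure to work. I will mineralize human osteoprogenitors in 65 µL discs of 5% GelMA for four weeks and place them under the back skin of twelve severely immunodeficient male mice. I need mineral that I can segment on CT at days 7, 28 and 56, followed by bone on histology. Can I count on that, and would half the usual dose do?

You can plan on it at the full dose. In the system you describe, established in male NSG mice, BMP-2 makes mineralized volume grow for about two months and produces bone with marrow. That is no guarantee for every disc, but it is a working remedy and you do not need a pilot to justify it. Lower doses are untested, so I would not halve it.

Without BMP-2, these gels lose their mineral under the skin and form no bone. The signal lasts about three weeks and is gone by about five, on limited observation, which would leave you nothing to segment on day 56. Why it fades is unsettled. The cells may supply too little growth factor to sustain mineralization, or the deposit may dissolve or be cleared. BMP-2 works either way, because it recruits progenitors and drives them to make bone in tissue that normally makes none.

Here is the plan.

1. Culture the discs for the first three days in growth medium with 9 mM calcium chloride, 4.2 mM dipotassium phosphate, 100 µg/mL osteopontin and 25 mM HEPES. In implants that go on to receive BMP-2, this gives a detectable signal by day 7. It will not make mineral last by itself.
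2. Move them to osteogenic medium for the rest of the four weeks.
3. At implantation, load each disc with the starting dose of 22.5 µg BMP-2 in 40 µL fibrin glue. Your late results depend on this step more than any other.
4. Scan on days 7, 28 and 56, using one fixed threshold.
5. Section the explants, since CT signal alone does not establish bone. Expect human-mouse hybrid bone with a mouse-derived shell. Whether the cultured mineral survives inside is unknown, so report total mineralized volume.

Order enough BMP-2 to give every disc 22.5 µg, and keep your day 56 endpoint.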